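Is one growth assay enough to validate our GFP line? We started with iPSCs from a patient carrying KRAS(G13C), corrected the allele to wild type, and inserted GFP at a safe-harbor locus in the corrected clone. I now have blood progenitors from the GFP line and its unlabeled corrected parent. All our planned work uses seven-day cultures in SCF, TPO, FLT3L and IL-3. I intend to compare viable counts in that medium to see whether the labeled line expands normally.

Both of your lines descend from the corrected clone, so both have wild-type KRAS. Your comparison in one medium is appropriate.

The cocktail would matter if you were comparing heterozygous G13C progenitors with wild type. Those mutants can survive and cycle better in SCF plus FLT3L yet give fewer cells when IL-3 is included, despite raised BCL-xL among survivors. Reports differ between labs, so anyone making that comparison should check with and without IL-3. You have no mutant in either arm, and you only need to know how the lines perform in your working medium.

Run it as you intended:

1. Decide beforehand how large a growth difference would interfere with your later experiments.
2. Differentiate the two lines side by side and sort lineage-negative CD34+CD43+ cells using the same gates.
3. Plate equal viable numbers in replicate wells of your four-cytokine medium, and feed them on the same schedule.
4. On day seven, collect each entire well and add a known number of counting beads. Use a viability dye that you can distinguish from GFP.
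5. Work out the yield as viable events × beads added / bead events. Divide by the number plated to obtain fold expansion.
6. Divide the GFP line's expansion by the parent's. Repeat with independent differentiations and calculate a confidence interval, treating each differentiation as one replicate.

If the interval lies within your chosen tolerance, accept the line for these cultures. If it is too wide to decide, add differentiations. If the GFP line reproducibly lags, take that as a real difference between the lines and try a second labeled clone to help distinguish a clonal quirk from an effect of the insert.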